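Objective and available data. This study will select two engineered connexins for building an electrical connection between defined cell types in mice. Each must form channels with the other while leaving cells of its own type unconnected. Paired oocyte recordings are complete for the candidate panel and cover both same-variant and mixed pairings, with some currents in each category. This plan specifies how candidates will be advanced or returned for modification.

Basis for selection. Mammalian results will determine selectivity. Oocyte self-coupling will trigger retesting, because it can be undetectable in mammalian cells and automatic exclusion could waste usable proteins. The frequency of this discrepancy is unknown, as the evidence concerns one variant.

Docking. Each variant will face itself, its partner, Cx36 and Cx43 in about six two-colour HEK293FT co-cultures. We will compare 100 × dual-labelled cells / transfected cells, excluding doublets, with incompatible controls. Negatives will count only with confirmed membrane localization.

Function. We will initially patch about ten Cx43/Cx45 knockout pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. Junctional current at the largest voltage difference will be compared with untransfected pairs by multiplicity-corrected rank-sum tests.

Decision. Candidates will advance if partners couple and both self-pairings remain at background, with upper confidence limits below a prespecified tolerable leak. Unwanted mammalian coupling will prompt redesign.

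Verification. Mice expressing one variant on both sides will be compared with untreated and intended-pair mice.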